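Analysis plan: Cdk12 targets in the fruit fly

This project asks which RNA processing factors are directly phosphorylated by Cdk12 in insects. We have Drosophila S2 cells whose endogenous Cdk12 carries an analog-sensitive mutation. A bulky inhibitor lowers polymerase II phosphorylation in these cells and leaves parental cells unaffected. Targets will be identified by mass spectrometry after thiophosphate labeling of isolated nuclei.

We will transfect the edited cells with tagged Cdk12-AS before harvest, because native amounts can support an inhibitor response yet label too little to reveal even established targets. Immunoblotting must show increased kinase, and a tag pulldown must recover cyclin K. As the benefit is unproven in flies, we will compare thiophosphate blots from transfected, untransfected and wild-type nuclei. Transfection will be dropped if the edited cells alone give strong specific labeling and known substrates. Candidates will be checked by inhibition at native expression, since surplus kinase may reach inappropriate proteins.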